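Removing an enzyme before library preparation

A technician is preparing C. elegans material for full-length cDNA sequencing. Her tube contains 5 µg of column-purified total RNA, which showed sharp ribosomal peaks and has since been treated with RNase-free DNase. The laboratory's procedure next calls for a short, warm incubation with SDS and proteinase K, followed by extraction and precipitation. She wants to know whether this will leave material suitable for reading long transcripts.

Degraded worm RNA can arise when whole animals are slowly digested in warm detergent and proteinase K, probably because tissue nucleases act before they are inactivated. Intact worms are therefore best bead-milled directly in guanidine buffer. This sample, however, is already purified RNA. There is no tissue left to release nucleases, and proteinase K does not itself cut RNA, so the usual cleanup can proceed.

Using RNase-free reagents, add SDS to 0.5% and proteinase K to 0.1 mg/mL, and incubate at 37°C for 30 minutes. Extract with an equal volume of acid phenol–chloroform in a fume hood and recover the aqueous layer. Add one-tenth volume of 3 M sodium acetate at pH 5.2 and 2.5 volumes of ethanol. Chill at −20°C for an hour, then centrifuge cold at full speed for 20 minutes. Wash the pellet with 70% ethanol, dry it briefly, and dissolve it in water.

Finish with the routine measurements of concentration and integrity. If the ribosomal peaks remain sharp, continue to reverse transcription.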